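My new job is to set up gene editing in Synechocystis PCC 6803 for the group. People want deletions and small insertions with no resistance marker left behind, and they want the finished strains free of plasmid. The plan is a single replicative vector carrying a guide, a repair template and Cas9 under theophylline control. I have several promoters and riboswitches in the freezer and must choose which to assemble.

I should drive Cas9 with Ptrc, its 5′ untranslated region, the constant region and riboswitch B, in that order. Minimizing expression is tempting because leak kills transformants, but induction must edit roughly twenty chromosome copies. PconII designs tend to edit poorly, and riboswitch C is weak yet leaky. I will select without inducer, edit on 0.25 mM theophylline, and cure on nickel using PnrsB driving LVA-tagged MazF. The evidence covers few loci, so I will check for plentiful transformants, heavy induced killing and edited survivors against a control lacking Cas9.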